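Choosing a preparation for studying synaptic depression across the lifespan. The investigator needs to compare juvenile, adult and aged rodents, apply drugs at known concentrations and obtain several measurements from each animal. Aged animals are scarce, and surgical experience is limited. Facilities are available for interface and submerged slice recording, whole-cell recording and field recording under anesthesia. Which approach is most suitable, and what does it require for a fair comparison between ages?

Use field recordings in submerged acute hippocampal slices. They give known drug concentrations and several experiments per animal without recovery surgery. Interface recording is better if aged slices survive poorly, though drug exchange is slower. Reserve whole-cell recording for cellular mechanisms and anesthetized recording for intact circuitry.

A fair comparison requires the following:

- Interleave ages, matching hippocampal region, time of day and time since slicing.
- Cut 350 to 400 µm slices and record at 30 to 32 °C with identical calcium and magnesium.
- Pilot recovery times, since 1 Hz depression can emerge over hours, more slowly in aged rat slices. Compare where all ages plateau, trying five to seven hours, though juveniles and warm baths may differ. Report earlier recordings separately.
- Stimulate at half-maximum, requiring 20 stable baseline minutes and preset health criteria.
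- Test both single and paired pulses at 1 Hz, since effective protocols change with age.
- Count animals as replicates, and practice on young adults first.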